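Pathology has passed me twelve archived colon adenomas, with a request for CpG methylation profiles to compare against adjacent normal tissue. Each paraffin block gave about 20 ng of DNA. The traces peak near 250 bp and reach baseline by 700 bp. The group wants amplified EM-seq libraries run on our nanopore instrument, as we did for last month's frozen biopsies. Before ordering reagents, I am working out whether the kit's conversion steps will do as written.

Scarce DNA, EM-seq and nanopore together make me think about the denaturation before APOBEC. When inserts are 5–10 kb, the usual heating gives less library, probably because long strands often suffer a break and then cannot amplify. For such inserts I would switch to about 67% formamide at 80 °C.

These traces end at 700 bp, however. There are no multi-kilobase molecules to preserve, whichever sequencer reads them. Gentler denaturation cannot rejoin DNA that broke during fixation and storage, and it has no demonstrated benefit for inserts this short.

I will therefore follow the kit. After protection and cleanup, I will add 4 µL formamide to 16 µL of DNA, hold it at 85 °C for 10 minutes, put it on ice and deaminate as usual. My bead ratios must retain short fragments, so I will leave out any long-fragment size selection.

An unmethylated spike-in will tell me whether conversion was complete. I will also warn pathology to expect reads of a few hundred bases, which still serve for comparing methylation at individual CpGs.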